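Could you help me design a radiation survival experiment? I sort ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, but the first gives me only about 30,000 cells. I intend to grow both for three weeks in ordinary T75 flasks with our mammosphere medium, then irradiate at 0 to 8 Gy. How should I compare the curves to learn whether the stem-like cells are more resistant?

Change the expansion medium first. Grow both fractions attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, where they can keep their phenotypes for about a month.

In mammosphere medium, attached stem-like cells produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. You could end up irradiating a mixture with nothing to compare it against.

1. Pilot both fractions in both media for 14 days, comparing viability, markers and morphology. Results differ between laboratories, so verify this in your line.
2. Sort to above 99.5% purity, and split each culture according to its measured growth.
3. Stain for CD44 and CD24 weekly and on irradiation day, gating against parental cells. If stem-like cultures develop epithelial islands or gain CD24, check the medium before re-sorting.
4. Calculate survival as colonies per cell seeded, divided by the same ratio for that fraction's unirradiated control. Compare the curves using independent sorts as replicates.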